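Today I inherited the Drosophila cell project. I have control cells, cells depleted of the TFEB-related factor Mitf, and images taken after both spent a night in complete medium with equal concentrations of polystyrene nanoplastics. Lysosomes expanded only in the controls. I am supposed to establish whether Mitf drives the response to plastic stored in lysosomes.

I must measure internal plastic first, because cells that swallowed little would also look unresponsive. Fed mouse fibroblasts lacking TFEB/TFE3 can show reduced uptake, but labs differ, so I need to test these fly cells directly.

I'll titrate labeled beads, wash early, confirm they are inside, and calculate vehicle-subtracted signal per milligram of protein. Then I'll adjust each culture's concentration until loads agree, keeping time fixed, and remeasure load alongside lysosome size. If the gap closes, delivery probably explains it. If it persists, a later role is plausible. Without overlap, I can't say.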